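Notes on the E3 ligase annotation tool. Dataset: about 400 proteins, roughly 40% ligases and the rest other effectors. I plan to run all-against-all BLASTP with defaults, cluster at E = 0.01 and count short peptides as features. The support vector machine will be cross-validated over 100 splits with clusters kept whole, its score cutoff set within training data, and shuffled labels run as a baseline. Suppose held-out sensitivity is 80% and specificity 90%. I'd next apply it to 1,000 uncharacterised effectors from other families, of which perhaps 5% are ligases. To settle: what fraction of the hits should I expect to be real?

I'll start with the counts. Among 1,000 effectors I expect 50 ligases, of which 80% sensitivity finds 40. The other 950 yield 95 false positives at 90% specificity. That makes 40 real hits out of 135. The same classifier would show about 84% precision in my reference set, but only because ligases are eight times as common there.

Now I imagine the assays doing much worse than that, despite clean validation and a shuffled baseline at chance. One route would be distant relatives that BLASTP missed, sitting on both sides of my splits. Shuffling would not expose them. However, E = 0.01 is a permissive threshold, and proteins that escape it will generally share few short peptides through ancestry. Similarly faint relationships will also exist in the new families, where they would help legitimately. Even if sensitivity fell to 60%, precision would drop only to 24%, so I don't expect this to overturn the estimate.

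The more influential route is that the new non-ligases differ from my reference negatives, since false positives dominate the hit list. Specificity of 80% would bring precision down to about 17%. But both sets are effectors, whole families were held out, and the cutoff was chosen without test data, so I have no particular reason to expect such a fall. Ordinary sampling error is more certain. With about 240 negatives, specificity is uncertain by roughly four percentage points, somewhat more given their relatedness, which moves precision between about 23% and 41%.

I should expect about 30% of the hits to be real, or roughly 40 of 135, with 20 to 40% a sensible planning range if the 5% prevalence is right. That is a useful sixfold enrichment, at three or four candidates tested per true ligase, but the hits will need experimental confirmation before being annotated as ligases.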